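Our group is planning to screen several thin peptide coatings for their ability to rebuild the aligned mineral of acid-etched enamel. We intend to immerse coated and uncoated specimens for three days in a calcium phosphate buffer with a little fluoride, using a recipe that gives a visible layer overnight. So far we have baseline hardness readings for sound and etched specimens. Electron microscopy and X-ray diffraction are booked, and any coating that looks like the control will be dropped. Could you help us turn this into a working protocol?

Mineral on an incubated specimen can either grow from its surface or precipitate spontaneously and collect there, and only the first tells you about the coating. A recipe that lays down a visible layer overnight probably favors the second. Even with trace fluoride, it may leave all your specimens disordered and lead you to discard good candidates. Base the decision on about six days in a slower medium.

1. Make artificial saliva the primary medium and document what it contains. Run the fast recipe on a few specimens for comparison.

2. Before using any enamel, keep both liquids at 37 °C for one full replacement interval. Watch for settled solids and track extinction at 405 nm from the moment of mixing. An increase points to bulk precipitation, while a subsequent decline may reflect crystallization. If the primary medium precipitates, bring down its calcium, phosphate or pH and test again, because even a half-strength mixture can crystallize.

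3. Run a small pilot with bare enamel and unmodified peptides. Choose conditions that leave little deposit on either.

4. Screen the candidates beside those controls, supplying fresh medium every day. Collect specimens around days three and six. Do not shorten this to match a solution assay, which runs far faster than surface repair.

5. Section the specimens and look for parallel crystals extending from the original enamel. Apatite peaks alone identify the mineral without establishing its order.

6. Obtain nanoindentation hardness, H, and compute recovery = (H treated − H etched)/(H sound − H etched). Advance coatings that combine alignment with recovery well above the controls.

Disorder across all groups should send you back to the medium. A thin, ordered layer confined to coated specimens calls for more time.

These settings are provisional because the evidence covers a single peptide family in vitro. Gels, stabilized precursors or more fluoride may permit order in concentrated media, which you can check with the same controls.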